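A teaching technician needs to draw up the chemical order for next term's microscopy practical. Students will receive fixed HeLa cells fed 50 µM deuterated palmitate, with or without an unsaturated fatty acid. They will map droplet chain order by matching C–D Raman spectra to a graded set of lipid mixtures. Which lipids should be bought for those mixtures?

Chain order sets the band's width and position. Matching selects the nearest reference shape, so the standards must contain the shapes that cells produce. Oleic/palmitic-d31 blends vary with composition but never match palmitate-loaded droplets, which rules them out. DOPC/DPPC-d62 phospholipid blends at ratios of 0–8 contain nearly all the cellular shapes, with those droplets near zero. It follows that students can use this ratio as their scale, marking anything beyond it out of range. Order unlabeled DOPC and DPPC-d62, including enough to check dried spots against the class slides beforehand.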